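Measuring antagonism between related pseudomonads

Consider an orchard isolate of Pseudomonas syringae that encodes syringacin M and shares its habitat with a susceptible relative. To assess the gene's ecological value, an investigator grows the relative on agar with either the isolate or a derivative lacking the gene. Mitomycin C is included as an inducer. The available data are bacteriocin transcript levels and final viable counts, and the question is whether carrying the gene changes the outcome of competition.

A quick reading of abundant transcripts and unchanged competitor counts would wrongly dismiss the bacteriocin as useless. A protein must leave its producer to act, and syringacin M, with no known dedicated lysis gene, probably stays inside even after induction. Desiccation stimulates expression only slightly, but kills most producers and liberates the protein. Suppression then becomes visible during regrowth.

A sound assay therefore has three phases. First, equal mixtures grow on filter discs for 16 hours at 28°C, on King's B bearing a 0.5% agar overlay with 1 mM CaCl₂. Next, the discs are removed and held above saturated MgCl₂ in a closed vessel for 4 hours at room temperature. Finally, they recover, unwashed, on fresh medium at 28°C until 48 hours from inoculation.

Suppression equals log10(susceptible CFU with the deletion strain / susceptible CFU with the producer). Both mixtures must undergo the same drying, which is lethal in itself. Undried pairs should score near zero and should always be included, since the requirement for drying is documented for only one pair of strains.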